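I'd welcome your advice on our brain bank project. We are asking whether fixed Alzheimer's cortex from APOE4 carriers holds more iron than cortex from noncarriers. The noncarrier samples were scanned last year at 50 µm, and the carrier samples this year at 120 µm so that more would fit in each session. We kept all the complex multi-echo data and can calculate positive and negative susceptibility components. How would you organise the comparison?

I would begin by bringing the noncarrier data to 120 µm, because genotype and voxel size are currently inseparable. You cannot assume that coarse imaging merely dampens both components. In fixed cortex from amyloid mice, DECOMPOSE-QSM yields a larger paramagnetic mean and a smaller diamagnetic magnitude at 90 µm than at 30 µm. A similar shift would give your carriers a false iron excess.

After denoising and discarding noisy late echoes, truncate noncarrier k-space to 75, 100 and 120 µm over the original field of view. Take every version through unwrapping, background removal, per-echo inversion and decomposition, with kernels of the same physical width. This rerun is essential, since resizing completed maps misses bias arising in those stages.

Human plaques may behave differently, particularly if iron dominates them. To find out, chart net susceptibility, both components and the diamagnetic share of their summed magnitudes against voxel size, masking vessels and artifacts.

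Test genotype only at 120 µm, and check your interpretation against ferritin and amyloid staining, since other substances contribute to both components.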